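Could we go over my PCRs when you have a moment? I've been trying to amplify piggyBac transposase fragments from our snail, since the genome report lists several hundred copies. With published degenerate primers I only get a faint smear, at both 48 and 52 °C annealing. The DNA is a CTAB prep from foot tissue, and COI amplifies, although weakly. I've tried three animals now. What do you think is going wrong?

My best bet is inhibitors in the DNA. Snail foot is rich in mucopolysaccharides that can survive a CTAB prep, and a target as abundant as COI should normally give a strong band. Degenerate PCR is much less forgiving.

Run COI and piggyBac on neat, 1:10 and 1:100 template. Also spike some neat snail DNA into an unrelated PCR that works well, and run about 200 ng of the prep on a gel. Meanwhile, align your primers to the piggyBac copies in the assembly. That should separate the likely causes:

- If dilution improves COI or the spike suppresses the control, it's inhibition. Use the best dilution with BSA at 0.4 µg/µl. If that isn't enough, use an inhibitor removal column, or re-extract about 20 mg of tissue, blotted free of mucus, with a mollusc kit.
- If COI recovers but piggyBac still smears, suspect primer mismatch, which could well be a second problem. These elements are diverse, and mismatches in the last few 3' bases can kill the reaction. Many of those several hundred copies may also be fragments or nonautonomous elements with no transposase, so check by tBLASTn with a piggyBac protein.
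- If the primers fit, adjust the conditions, since each variant in a degenerate pool is scarce. Try 1 to 2 µM of each primer, 10 ng of template and hot-start Taq, with a touchdown from 58 to 48 °C followed by 30 cycles. Many proofreading enzymes fail with primers containing inosine.
- If the genomic DNA runs as a low smear, it's degraded, and you need fresh or snap-frozen tissue.

Since you have a genome, I'd order specific primers now anyway. Design two or three pairs giving 300 to 600 bp from the most intact transposase copies, and hold off on more animals. Clone the products before Sanger sequencing, because a single band will contain a mixture of copies.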